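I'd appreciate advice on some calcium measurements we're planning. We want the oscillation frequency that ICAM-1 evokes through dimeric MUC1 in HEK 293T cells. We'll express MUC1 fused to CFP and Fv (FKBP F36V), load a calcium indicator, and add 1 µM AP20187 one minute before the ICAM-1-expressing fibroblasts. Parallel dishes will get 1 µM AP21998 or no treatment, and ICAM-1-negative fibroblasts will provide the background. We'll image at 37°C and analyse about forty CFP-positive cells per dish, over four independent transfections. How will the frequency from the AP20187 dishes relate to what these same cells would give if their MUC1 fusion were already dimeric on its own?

AP20187 enters cells rapidly and links Fv domains, so an already dimeric fusion would gain little from it. Could it alter calcium release through endogenous FKBP12? That would require substantial binding, but its bulky substituent fits the cavity made by F36V and greatly weakens binding to the wild-type protein. It also lacks the surfaces through which FK506 and rapamycin inhibit calcineurin and mTOR. A brief exposure at 1 µM is therefore unlikely to shift the frequency independently.

The AP20187 dishes should give about the same frequency as cells whose fusion was already dimeric. Subtract the ICAM-1-negative background and use the four transfections as your replicates.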